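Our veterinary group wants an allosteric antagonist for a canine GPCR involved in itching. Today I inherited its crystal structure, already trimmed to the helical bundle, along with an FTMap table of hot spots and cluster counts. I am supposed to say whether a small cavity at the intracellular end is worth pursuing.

I need the cavity's rank in this structure. Requiring the 16 clusters used for soluble proteins could lose it, since GPCR allosteric pockets with about half that many can bind potent ligands, probably partly because other sites compete for probes. I'll add an FTSite run and retain the cavity if either program puts it in the top three. Failing that, I'll total its hot spots lying within roughly 5 Å of each other and rerank, checking this lightly supported step by eye. A pass would only justify testing it.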